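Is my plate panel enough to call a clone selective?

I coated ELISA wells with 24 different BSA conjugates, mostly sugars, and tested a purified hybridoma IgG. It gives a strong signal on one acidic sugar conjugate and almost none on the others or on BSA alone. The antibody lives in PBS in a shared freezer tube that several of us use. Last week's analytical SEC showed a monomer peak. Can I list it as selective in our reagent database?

Not yet. Repeated freezing in bare PBS can make IgG stick to a few particular conjugates, so blank neighboring wells prove little. SEC can also miss this damage.

Purify a new batch with minimal acid exposure, measure its concentration, and leave some in the fridge. Protect the rest before freezing by combining 90 µL of antibody with 10 µL of 10% BSA, for 1% final. That suits an ELISA whose diluent already contains BSA. If you need labeling, absorbance readings or SEC later, use 0.2 M trehalose instead. Correct for dilution and store single-use tubes at −80 °C.

Next, use the plate as your quality test. Take an IgG against an unrelated protein, freeze and thaw part of it repeatedly in PBS, and run both portions across the panel. Add dinitrophenylated BSA wells, which may flag damage. Conjugates that gain signal are artifact-prone. This behavior is known from microarrays, so you need that check for ELISA.

List the clone only if unfrozen and stabilized material both bind and an independent assay agrees.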